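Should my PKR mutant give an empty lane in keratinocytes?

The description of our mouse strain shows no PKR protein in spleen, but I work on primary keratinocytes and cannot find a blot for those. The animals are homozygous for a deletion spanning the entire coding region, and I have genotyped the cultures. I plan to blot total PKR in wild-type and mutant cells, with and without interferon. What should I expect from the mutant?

Expect no PKR in either mutant lane. Changing cell type is a concern when a mutation merely weakens a splice site, because the coding exons survive and may still be joined into a usable message. Such alleles need testing beside a validated deletion before you trust a published blank.

Your cells have lost the whole coding region, so no splicing pattern or interferon treatment can restore the protein. Go ahead and use them as your negative control, with equal loading beside wild type, and read any band in those lanes as probable cross-reactivity.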